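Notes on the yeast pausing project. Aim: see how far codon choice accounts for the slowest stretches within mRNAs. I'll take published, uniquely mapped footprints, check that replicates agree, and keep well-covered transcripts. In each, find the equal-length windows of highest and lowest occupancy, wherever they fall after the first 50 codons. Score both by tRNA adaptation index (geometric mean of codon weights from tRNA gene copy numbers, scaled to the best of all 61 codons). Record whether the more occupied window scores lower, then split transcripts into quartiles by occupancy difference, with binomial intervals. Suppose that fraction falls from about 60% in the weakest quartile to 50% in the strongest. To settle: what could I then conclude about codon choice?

The index responds to the tRNA gene supply for each codon. Because its weights are scaled to the best of all 61 codons, it reflects both which amino acid is encoded and which synonym was chosen. Only the second is codon choice, and two windows from different parts of a transcript encode different peptides.

That contribution is substantial. In yeast, the best codons for aspartate, glycine, lysine and glutamate are served by roughly 14 to 16 tRNA genes, against about four for cysteine. Well-covered transcripts also tend to use preferred synonyms throughout, so composition can supply much of the difference between their windows. Moving a fraction from 60% to 50% takes a shift of only about a quarter of a standard deviation in the paired score differences, which composition could readily provide.

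It could also track occupancy. If the most occupied windows are enriched in lysine or acidic residues, through real slowing or library bias, their scores can rise and mask a penalty from poor synonyms. Conversely, if synonyms had no effect at all, slow windows rich in residues with low weights could still give 60%. Replicate agreement and binomial intervals would reveal neither case.

Unique mapping adds another concern, since stretches shared with paralogues lose reads and can become false minima. These positions should be masked before windows are chosen.

The supposed trend would show only that low overall tRNA adaptation does not preferentially mark the largest occupancy contrasts. It would not establish that codon choice matters for mild slowing and is irrelevant to strong pauses. To address that, rescore each codon relative to its own synonyms, and compare each window with synonymous shuffles within its gene that keep the peptide fixed. If the strongest quartile still shows no excess of poor synonyms, codon choice is unlikely to be a major cause of those peaks.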